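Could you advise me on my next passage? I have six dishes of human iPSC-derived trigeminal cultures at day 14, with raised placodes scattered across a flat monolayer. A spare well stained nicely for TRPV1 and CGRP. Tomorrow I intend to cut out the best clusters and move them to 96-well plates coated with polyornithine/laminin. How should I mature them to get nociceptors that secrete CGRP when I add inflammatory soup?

Please transfer the monolayer along with the clusters. Those flat cells probably provide a signal that keeps the neurons peptidergic. Once cut away, placodes raise RUNX1 and lose CGRP. Your staining cannot rule this out, because both fates show CGRP and TRPV1 early on.

Tomorrow, lift each whole dish with Accutase and gently make a single-cell suspension. Use medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Switch your coating to Matrigel, since pairing it with forskolin reduces cell death.

Count every cell type and seed 200,000 cells/cm², which works out to 64,000 per 0.32 cm² well. That scaling is an extrapolation, so try a density on either side and compare overgrowth and evoked release. Leave out antimitotics unless you have tested their effect.

From day 55, run a CGRP ELISA after 24 hours of soup or vehicle, keeping forskolin equal. Look for roughly three to five times the vehicle level. The evidence is limited, so verify this in your line before scaling up.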